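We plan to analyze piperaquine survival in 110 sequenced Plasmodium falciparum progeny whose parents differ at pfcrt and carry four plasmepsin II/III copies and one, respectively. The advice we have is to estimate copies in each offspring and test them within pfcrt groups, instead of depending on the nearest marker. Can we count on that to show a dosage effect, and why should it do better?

Yes, it is the test to rely on. It reveals associations that scans miss, though not for every pairing of assay and pfcrt background.

Within one background, let expected survival be a + bC, where C is copy number. Your parents' three-copy gap is then worth 3b. A marker compares progeny classes with mean counts m₁ and m₀, so its contrast is b(m₁ − m₀). It retains the fraction f = (m₁ − m₀)/3.

Progeny with the amplified haplotype often have fewer copies than their parent, so expect f below one. Required sample size varies roughly with the inverse square of the contrast, hence as 1/f². Were your class means 2.5 and 1, f would be one half, and the marker would need about four times as many progeny. This dilution is a likely reason for missing peaks.

Regressing on C estimates b directly, and separating backgrounds lets b differ between them. Calculate C for all 110 as depth in the repeat divided by depth in single-copy flanks. Cross-tabulate it with pfcrt to identify thin groups, then report b and its confidence interval for each allele.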